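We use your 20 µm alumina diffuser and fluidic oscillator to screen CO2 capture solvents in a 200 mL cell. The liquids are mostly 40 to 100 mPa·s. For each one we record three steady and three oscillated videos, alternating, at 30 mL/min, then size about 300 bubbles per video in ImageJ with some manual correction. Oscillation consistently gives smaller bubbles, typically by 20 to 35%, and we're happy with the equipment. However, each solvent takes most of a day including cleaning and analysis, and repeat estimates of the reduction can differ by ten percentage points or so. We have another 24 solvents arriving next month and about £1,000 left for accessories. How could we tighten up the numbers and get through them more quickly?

First, stop alternating. In viscous liquids that wet the disc, oscillation leaves later steady bubbles smaller, probably because reverse pulses draw liquid into the pores. This can last half an hour or possibly until the disc is dried, so you may be understating the reduction and adding scatter. Check whether your first steady videos consistently give larger bubbles than the other two. If so, recalculate from those filmed before any oscillation.

For speed, I'd automate the sizing and buy spare diffusers and cells, so cleaning and drying happen in batches. Allow roughly £600 for spares, £150 for a diffuse LED backlight and £250 for a simple water bath, since viscosity shifts several percent per degree.

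Reanalyse one existing video using different frames. If the answer moves much, sampling or manual correction is limiting you. Otherwise, look at temperature and diffuser wetting.

For each solvent, start with a clean, dry disc and use the same soak time, fill height and temperature. Record all steady videos first, then the oscillated ones, letting size settle in each mode. Tune the oscillator with the cell isolated. Run one ImageJ macro with fixed threshold, focus and shape criteria on about 1,000 bubbles per video, using well-separated frames. Validate it against your corrected videos, checking that it keeps the large bubbles.

Screen all 24 with two videos per mode, then repeat the best five or six with three fresh fills, each on a dried disc. Run a reference solvent on every diffuser so that disc differences don't decide your ranking. If you're sparging CO2, size with nitrogen or fix the loading, because absorption changes both bubble size and viscosity.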